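A bacterial geneticist naturally assumes that a mutant giving normal reporter output has a normal enzyme. With sensor kinases, which relay signals by phosphorylation, a small residue of activity can switch the reporter fully. Measuring the purified enzyme uncovers the defect.

Platelets offer a counterpart. Partly inhibiting their myosin motors greatly weakens their pull, yet their outlines hardly change, probably because little force is needed to form them. Both readouts level off long before the activity does.

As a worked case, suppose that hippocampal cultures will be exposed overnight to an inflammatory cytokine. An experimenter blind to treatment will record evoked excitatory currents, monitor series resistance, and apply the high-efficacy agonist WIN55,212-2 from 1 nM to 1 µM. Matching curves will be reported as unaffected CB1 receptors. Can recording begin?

This design also infers health from an easily saturated output, which tends to hide partial failure. CB1 function stands where kinase rate and force stood, and WIN inhibition, probably through receptor reserve, where reporter and outline stood. The cytokine could wrongly appear harmless.

WIN can give an unaltered curve, EC50 included, even when receptor impairment leaves hardly any endocannabinoid signalling. Because this is not found consistently across laboratories, test for it directly. Before starting, assign sister cultures to the endogenous agonist 2-AG (0.1–10 µM) and the partial agonist THC (0.01–1 µM). Stimulate every ten seconds, fit logistic curves, and require matching potencies and maxima before reporting the receptors unaffected.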